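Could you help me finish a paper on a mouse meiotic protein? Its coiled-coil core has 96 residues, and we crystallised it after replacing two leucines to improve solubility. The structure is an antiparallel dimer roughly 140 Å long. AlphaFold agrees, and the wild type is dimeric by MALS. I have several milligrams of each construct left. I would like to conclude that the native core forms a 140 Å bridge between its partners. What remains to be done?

Your conclusion depends on a length you have not yet measured in solution. Two folded-back chains weigh the same as two straight ones, and helix packings are so close in energy that AlphaFold and a crystal can share an error.

First, run MALS on both constructs across a tenfold span of concentrations, since the leucine replacements may alter assembly. Then take both for size-exclusion-coupled small-angle X-ray scattering, each under conditions giving one dominant species.

Two wild-type numbers matter most. Get the maximum dimension from the distance distribution, P(r). Get the cross-sectional radius by fitting intensity I against scattering vector q as ln[qI(q)] = constant − q²Rc²/2, using the linear stretch with qRc under about 1.3. Your bridge predicts roughly 145 Å and 8–9 Å. Values near 70 Å and 10–14 Å would suggest a four-helix bundle of two hairpins.

Fit complete versions of both models to the entire curve and compare χ² and residuals. If you submit without these data, say that the prediction resembles the crystal dimer and that the solution architecture is untested.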